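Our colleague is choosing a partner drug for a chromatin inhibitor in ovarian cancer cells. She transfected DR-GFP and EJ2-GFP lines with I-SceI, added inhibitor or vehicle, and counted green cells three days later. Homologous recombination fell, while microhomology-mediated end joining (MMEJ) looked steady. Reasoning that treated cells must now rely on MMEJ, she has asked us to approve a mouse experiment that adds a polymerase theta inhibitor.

Comparing drug with vehicle after I-SceI assumes equal background, yet a drug can generate GFP without the nuclease and conceal lost repair. Her compound may already inhibit MMEJ, which would undercut the combination.

Before ordering mice, she should run both lines with and without I-SceI, under drug and vehicle, at matching dose and duration. Evidence for this artifact is limited, and unchanged background would leave her comparison reasonable. If background climbs appreciably, she should remeasure with pre-cut, non-replicating reporter plasmids, dividing each treatment's transfection-normalized signal by that from intact plasmids, and then choose the partner.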